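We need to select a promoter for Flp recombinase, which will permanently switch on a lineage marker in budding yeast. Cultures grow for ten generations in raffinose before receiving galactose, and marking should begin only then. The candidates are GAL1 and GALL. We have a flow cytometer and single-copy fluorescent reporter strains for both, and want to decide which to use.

Steady-state fluorescence equals background plus a term proportional to synthesis rate divided by removal rate. A stable reporter minimizes removal, exposing faint synthesis. Subtracting reporter-free cells in matching medium eliminates background, and dividing by the same reporter's induced GAL1 signal sets a common scale:

Leak = corrected raffinose signal / corrected, fully induced GAL1 signal.

A candidate's own strength does not fix that numerator, which depends on repression. GALL, though about 50-fold weaker induced, leaks more than GAL1 in raffinose, probably because full Gal80 repression needs the Gal4 site pair it has lost. Start with GAL1 and check for premature marking.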